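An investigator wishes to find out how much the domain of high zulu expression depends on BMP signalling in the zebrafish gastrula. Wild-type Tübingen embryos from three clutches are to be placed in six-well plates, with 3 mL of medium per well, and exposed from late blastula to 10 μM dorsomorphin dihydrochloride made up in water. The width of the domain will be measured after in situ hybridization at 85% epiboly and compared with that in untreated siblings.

The most important preparation is to remove the chorions before adding the drug. In dechorionated embryos, this exposure produces moderate dorsalization, including a smaller domain of high zulu expression. Dorsalization is greatly reduced when the chorions stay on, although this is known with less confidence than the response after removal. Plating intact eggs therefore risks understating the contribution of BMP.

The reason for the difference remains open. The chorion could hinder the drug's access, or the removal procedure could heighten sensitivity. The following method is effective in both cases.

1. Dissolve the dihydrochloride in water to 10 mM, and hold it in aliquots at −80°C.
2. Dechorionate each clutch ahead of late blastula, for example with fine forceps in an agarose-coated dish. Treated and control embryos must undergo the same procedure.
3. Transfer undamaged embryos to agarose-coated wells with a smooth glass pipette, keeping them away from the air surface.
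4. At late blastula, mix 3 μL of stock into each 3 mL treatment well and 3 μL of water into each control well. Maintain the exposure until fixation at 85% epiboly.
5. Hybridize some embryos from every clutch for aldh1a2 and cyp26a1. Dorsalization is confirmed when strong aldh1a2 staining stretches towards the ventral midline and ventral cyp26a1 is absent. Because cyp26a1 is also transcribed in the margin and anterior neurectoderm, its overall presence or absence is the wrong thing to score.
6. Stain their siblings for zulu, photograph them in a consistent orientation, and compare domain widths within each clutch.

Little or no change in embryos treated inside their chorions shows neither that the compound is inactive nor that zulu is independent of BMP. Before increasing the concentration or recording a negative result, repeat the experiment at 10 μM on dechorionated embryos.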